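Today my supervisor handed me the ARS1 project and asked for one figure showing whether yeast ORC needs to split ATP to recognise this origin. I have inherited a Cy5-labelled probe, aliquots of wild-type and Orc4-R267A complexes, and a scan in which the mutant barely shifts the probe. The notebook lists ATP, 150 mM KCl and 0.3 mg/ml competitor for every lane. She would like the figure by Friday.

Above all, I need to run wild-type ORC with ATPγS next to wild-type ORC with ATP. That suppresses hydrolysis without altering the protein, and I expect comparable shifts.

The old scan cannot answer her question. R267A passes for normal in low-salt footprints, but in this buffer it misses the approximately sevenfold boost from ATP. Its faint band would make hydrolysis look essential even if it were dispensable.

I will give each protein three lanes, containing ATP, ATPγS or no nucleotide, and add apyrase to the last mix ahead of ORC. I also need to borrow a Walker A complex and an ARS1 probe with its ORC site disrupted. I will stay below saturation and check analogue turnover if the incubation runs long.

The figure will plot single-ORC signal over single-ORC plus free signal, relative to wild type with ATP on that gel. I will add each protein's plus-ATP to minus-ATP ratio. If the mutant's is about one while ATPγS supports full wild-type binding, I will report that recognition needs bound nucleotide, with no sign that it needs hydrolysis.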